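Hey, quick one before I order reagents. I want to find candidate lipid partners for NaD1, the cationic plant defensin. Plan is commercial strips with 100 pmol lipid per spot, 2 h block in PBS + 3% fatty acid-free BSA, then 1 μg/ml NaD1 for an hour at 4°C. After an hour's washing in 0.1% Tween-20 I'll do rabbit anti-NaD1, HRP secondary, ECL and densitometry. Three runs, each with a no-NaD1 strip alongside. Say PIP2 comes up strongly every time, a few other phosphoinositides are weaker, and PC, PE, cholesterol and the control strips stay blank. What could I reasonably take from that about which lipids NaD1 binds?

The main question is whether binding to a dried spot of pure lipid reflects binding to a membrane. A spot presents PIP2 at a far higher local density than a bilayer does, and a cationic protein could be drawn to that patch of negative charge. To overturn the reading, the signal would have to depend almost entirely on that presentation. This seems unlikely here. The PIP2 headgroup projects into the water in a bilayer too, so it remains accessible, and the binding survives an hour of detergent washing after exposure to roughly 200 nM protein in the presence of physiological salt or a similar buffer. Dense presentation could exaggerate the strength of binding, but it gives little reason to discard PIP2 as a candidate.

A second consideration is whether spot intensity ranks the lipids faithfully. Lipids differ in how well they stay on the membrane during washing, and ECL can saturate. These effects could reorder similar spots or hide a weak partner, but they are unlikely to create a strong, repeatable contrast between phosphoinositides and PC, PE and cholesterol. Those blanks argue against general stickiness, although they cannot separate headgroup recognition from charge attraction because all three lipids are essentially neutral. Any PS, PA or PIP3 spots will help there: PIP2 outperforming the more highly charged PIP3 would suggest that geometry matters. The blank no-NaD1 strips exclude direct binding by the antibodies.

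The reasonable conclusion is that NaD1 binds phosphoinositides in this assay, with PIP2 the leading candidate and the weaker spots secondary candidates, while binding to PC, PE and cholesterol is undetectable. The densitometry gives a semiquantitative ranking and should not be reported as affinity. The plan suits a candidate screen, so the reagents can be ordered as proposed. A pull-down with PC liposomes, with and without a few mole percent PIP2, would be the natural follow-up.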